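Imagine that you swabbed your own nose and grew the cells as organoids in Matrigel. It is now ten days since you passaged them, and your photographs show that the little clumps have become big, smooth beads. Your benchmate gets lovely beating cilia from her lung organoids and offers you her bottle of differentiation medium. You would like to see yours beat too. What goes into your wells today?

Plain medium goes in first. Her organoids are hollow, but yours are probably solid, and solid ones show few moving cilia. Hollow them out with four days in Advanced DMEM/F-12, adding just 1% each of HEPES, GlutaMAX and penicillin/streptomycin. Feed again midway. When you see bigger lumens on day four, start complete PneumaCult-ALI plus 10 µM DAPT, feeding every other day. Look for dense beating six to ten days afterward. The evidence is thin and labs disagree, so switch one well directly and see whether pretreatment helps yours.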